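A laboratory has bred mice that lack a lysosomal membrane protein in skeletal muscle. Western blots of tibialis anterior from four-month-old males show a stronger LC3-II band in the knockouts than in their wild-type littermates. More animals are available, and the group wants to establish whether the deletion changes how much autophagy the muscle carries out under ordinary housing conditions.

A strong LC3-II band can reflect either rapid autophagosome formation or slow removal. To distinguish them, block turnover with colchicine and measure what accumulates.

Colchicine usually raises muscle LC3-II in fed mice, allowing genotypes to be compared without fasting. Some laboratories see no rise, however, so first verify it in your own fed wild types. Inject 0.4 mg/kg or vehicle intraperitoneally at 0 and 24 hours, and collect the tibialis anterior at 48 hours.

If accumulation is clear, apply both treatments to both genotypes, sizing the groups from the pilot's variance. Blot them together and normalize to a loading control. Flux equals mean LC3-II with colchicine minus mean LC3-II with vehicle, and the genotype-by-colchicine interaction tests whether it differs.

If accumulation fails, basal flux remains unresolved. Keep the dose unchanged, because 0.6 mg/kg can kill. Add matching groups fasted during treatment, as you would to study induced flux. Fasting requires explicit approval, free water, close monitoring and the shortest duration that gives accumulation. Any difference it uncovers applies only to induced flux.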